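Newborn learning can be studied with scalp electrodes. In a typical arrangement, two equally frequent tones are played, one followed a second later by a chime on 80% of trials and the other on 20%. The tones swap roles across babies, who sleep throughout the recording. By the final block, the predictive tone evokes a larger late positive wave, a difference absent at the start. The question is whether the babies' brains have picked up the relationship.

When people race to answer a target, a cue's P300 can reflect whether they prepared on that trial, so response speed must be examined before inferring knowledge. Findings on this vary between laboratories, and it should be checked in any speeded dataset. These babies, however, are asleep and have no response to prepare. Use the ordinary subtraction. For each baby, calculate mean amplitude after the 80% tone minus that after the 20% tone, ending the window before the chime. A reliable increase from first block to last supports learned sensitivity to the relationship.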